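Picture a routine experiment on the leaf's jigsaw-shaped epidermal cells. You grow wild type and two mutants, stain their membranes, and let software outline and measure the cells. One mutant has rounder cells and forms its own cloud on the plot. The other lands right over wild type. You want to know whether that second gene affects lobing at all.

Notice that the mutant which separated has the simpler cells. Software handles those well, but it can miss large, elaborate ones, so a more-lobed mutant may lose the very cells that distinguish it. More data won't restore them. How often this happens is poorly established, so inspect your overlays. Then hide the genotypes, draw a diagonal across each image, and trace every complete, focused cell it touches. Compare area, circularity and solidity across plants, preferring the tracings where the methods disagree. Say "unchanged" only when the traced confidence interval excludes a meaningful effect.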